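To find ketones in the organic matter of river water, chemists convert them into amines that a mass spectrometer can pick out. Adding more reagent improves this labelling at first, but a large excess works almost as poorly as too little. Nobody knows why.

The wider difficulty is that when performance peaks in the middle of a range, a poor result doesn't tell you which side of the peak you are on.

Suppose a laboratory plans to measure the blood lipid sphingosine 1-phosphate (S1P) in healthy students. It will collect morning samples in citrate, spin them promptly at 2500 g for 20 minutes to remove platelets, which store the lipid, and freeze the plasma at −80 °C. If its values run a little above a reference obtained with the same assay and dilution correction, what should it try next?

The instinct is to spin harder, just as the chemist's is to add reagent. But this setting is already forceful, and may lie beyond the best one. Blaming platelets could then waste samples while preserving the error.

The chemistry only suggests where to look. It is a separate fact about citrate plasma that 2000 g or more for 20 minutes can nudge S1P upward, perhaps through release from compacted red cells. Reports conflict, so the next experiment is to split fresh blood between the current spin and 1500 g for 10 minutes, measuring both S1P and platelets. If counts confirm clearance, the gentler preparation should read somewhat lower. If many platelets persist, the laboratory should draw off the plasma and spin that alone at 15,000 g for 10 minutes before freezing.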